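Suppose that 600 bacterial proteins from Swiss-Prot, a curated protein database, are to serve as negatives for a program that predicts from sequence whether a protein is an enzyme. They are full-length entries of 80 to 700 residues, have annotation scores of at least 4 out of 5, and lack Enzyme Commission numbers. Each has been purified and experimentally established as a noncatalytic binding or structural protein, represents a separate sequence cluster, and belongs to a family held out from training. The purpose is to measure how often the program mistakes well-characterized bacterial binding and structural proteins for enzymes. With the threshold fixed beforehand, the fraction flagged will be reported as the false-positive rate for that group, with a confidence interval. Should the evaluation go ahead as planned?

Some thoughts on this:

The result will be a count of proteins scoring above a fixed threshold, divided by 600. For each flag to be a false positive, the protein must really be a nonenzyme. Can I trust those labels? A missing Enzyme Commission number would be weak evidence alone, since it can simply reflect incomplete annotation. Here, though, every protein has been purified and experimentally established as a noncatalytic binding or structural protein. An undiscovered activity remains conceivable, but each such case would move the estimate by at most a sixth of a percentage point.

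Might the program score well by remembering close relatives? The families were held out from training, which closes that route. The threshold is also fixed beforehand, so it cannot be tuned to flatter this particular set.

Are there enough independent observations for a useful interval? Each protein represents a separate sequence cluster, so near-duplicates are not inflating the sample size. If 30 were flagged, the rate would be 5 percent, with a standard error of about 0.9 percentage points and a 95 percent interval of roughly 3.5 to 7 percent. If none were flagged, the upper limit would be around 0.6 percent. That is enough precision to distinguish a rare mistake from a common one.

Then does it matter that well-annotated bacterial proteins of 80 to 700 residues are unlike much of a real proteome? It would if the number were offered as the error rate for fragments, uncharacterized proteins or all nonenzymes. But the stated question concerns well-characterized bacterial binding and structural proteins, and the rate will be reported for that group. The selection fits the claim. Likewise, no true enzymes are needed, because a false-positive rate is calculated entirely from negatives.

I am confident that this design measures what it is meant to measure, and the evaluation should go ahead as planned.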